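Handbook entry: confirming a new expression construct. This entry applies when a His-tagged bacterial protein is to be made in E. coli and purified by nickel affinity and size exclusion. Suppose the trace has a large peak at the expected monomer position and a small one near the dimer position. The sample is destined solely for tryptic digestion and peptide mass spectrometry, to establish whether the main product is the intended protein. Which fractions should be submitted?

Submit the main peak. Small peaks deserve their own pools when the goal is crystals. For at least one bacterial protein, crystals reportedly grow only from the initially minor dimer, and keeping the protein at 4 °C increases that dimer while making crystallization harder. Such projects call for screening each peak promptly. Here the protein will be unfolded and cut into peptides, so identification depends on neither its oligomeric state nor its ability to crystallize.

1. Pool the central fractions of the large peak. They contain the product you want to identify and overlap least with neighbouring species.
2. Run a few micrograms on a reducing SDS gel beside size markers. This shows whether one band dominates and whether its size is plausible.
3. Stain with a Coomassie stain suitable for mass spectrometry. Wear gloves and use clean trays, because keratin from skin and dust adds unwanted peptides.
4. Cut out the dominant band with a clean blade, taking little blank gel. A tight slice reduces background and helps peptide recovery.
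5. Label the tube and store it as the facility directs. A shift between monomer and dimer while the sample waits would not change its identity.
6. Request reduction, alkylation and trypsin digestion. Opening and blocking any disulfides makes the protein easier to digest and its peptides easier to assign.
7. Supply the expected sequence, including the tag, and ask for a search that also covers E. coli proteins and common contaminants. This allows a host protein of similar size to be recognized.
8. Check that several confidently assigned, unique peptides match the construct and that it is the dominant identification. Incomplete coverage is normal.

If those criteria are met, record the product as confirmed and close the job using the main peak alone.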